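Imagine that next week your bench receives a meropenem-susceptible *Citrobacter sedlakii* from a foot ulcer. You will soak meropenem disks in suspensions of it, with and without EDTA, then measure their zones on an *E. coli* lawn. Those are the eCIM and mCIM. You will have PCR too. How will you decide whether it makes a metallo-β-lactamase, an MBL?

Most of you would take two positives as your answer. But this species, given extra SED-1 gene copies, can produce both without an MBL. Nor do susceptibility and negative PCR clear it, since IMP-27 producers can share those. So, absent an MBL gene, repeat the mCIM, comparing imipenem against imipenem-relebactam. With no established cutoff, you need KPC, NDM and negative controls. Even partial zone recovery suggests a serine enzyme. Sequence whatever stays unresolved. Call the class unconfirmed, and hold precautions until you have evidence against an MBL and have excluded serine carbapenemases.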